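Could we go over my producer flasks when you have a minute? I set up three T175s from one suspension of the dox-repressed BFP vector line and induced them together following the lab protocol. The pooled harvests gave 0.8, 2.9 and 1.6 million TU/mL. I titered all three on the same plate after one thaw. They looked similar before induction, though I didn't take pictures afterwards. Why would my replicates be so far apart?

My best bet is uneven cell loss, particularly if your protocol includes a rinse at induction. Producers lift easily, especially once vector expression starts, and a rinse can loosen each layer differently, making the pooled yield lower and more variable. Pipette warm liquids onto the wall opposite the cells. Polylysine coating may not prevent this lifting. Your shared suspension and titer plate make seeding and assay drift less likely.

Next is uneven doxycycline carryover, mainly if you use well above 1 ng/mL or drained the flasks unevenly. Also check that your titers came from wells with about 2 to 20% BFP-positive cells, because saturated wells underestimate titer.

If you saved daily samples, titer them separately. A low flask that starts late and catches up suggests dox, while one that starts well and fades suggests cell loss. Otherwise, retiter the pools in duplicate to confirm the gap. Up to twofold is fairly ordinary, but 3.6-fold is worth chasing.

Next time, if these are 293T-derived cells in about 1 ng/mL dox, skip the rinse. Drain gently, refill with dox-free medium with tetracycline-free serum, and change it the next day. Those two changes dilute the dox enough. With much more dox, or slow induction despite an intact layer, compare this with washing the cells twice in suspension and splitting that one pool into dox-free medium. Photograph each flask and keep an aliquot daily. If the spread persists, compare shelf positions and how long each harvest sits before chilling.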